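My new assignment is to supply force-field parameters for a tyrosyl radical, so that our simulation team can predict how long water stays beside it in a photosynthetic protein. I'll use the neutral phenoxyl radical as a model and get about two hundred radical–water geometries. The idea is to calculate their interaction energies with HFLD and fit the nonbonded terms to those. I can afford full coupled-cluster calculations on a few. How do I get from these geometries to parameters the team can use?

Any bias in my training energies will pass into the parameters and then the residence times, so I have to settle the energies before fitting.

The easy route takes both HFLD terms from one restricted determinant. Only dispersion needs that, however, and it hardly changes with the reference. The consequential choice is the Hartree–Fock term, where my default is unrestricted (UHF). It beats restricted references for halobenzene radical cations with water and matches them on average for small radicals. An advantage for neutral aromatics like mine isn't established, so I need my own check.

1. I'll calculate E(pair) − E(radical) − E(water) from UHF, with every term in the pair's basis and geometry, then add dispersion from quasi-restricted orbitals (QROs). I'll use TightPNO, TCutPNO = 10⁻⁸ and aug-cc-pVTZ/aug-cc-pVQZ extrapolation. As precautions, I'll leave out PNO extrapolation and avoid larger bases for this delocalized radical.

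2. I'll record ⟨S²⟩ for the pairs and the radical. Delocalized radicals can be heavily spin-contaminated, and UHF can then be the poorest reference, although very little evidence supports that. An excess of more than 0.2 over 0.75 is only a rough flag, but it will prompt me to calculate ROHF and QRO totals too.

3. Flag or no flag, I'll compare all three on a representative hydrogen-bonded pair against DLPNO-CCSD(T), extrapolated in both basis and PNO space. MP2 can't stand in, because it can rank the references differently.

4. I'll examine that calculation's local energy decomposition. HFLD counts on nondispersive correlation and triples cancelling, and changing the reference won't fix a large remainder. Small radical–solvent complexes can be off by around 2 kcal/mol with any reference, which would badly distort residence times.

I'll fit to UHF-based energies if they prove accurate enough, or to restricted ones if those are clearly closer. If all three miss or the cancellation fails, I'll fit to full DLPNO-CCSD(T) energies.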